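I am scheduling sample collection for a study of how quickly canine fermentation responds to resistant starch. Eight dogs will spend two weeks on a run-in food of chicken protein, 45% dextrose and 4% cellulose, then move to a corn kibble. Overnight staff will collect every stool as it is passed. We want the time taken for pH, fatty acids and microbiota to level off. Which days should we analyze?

Missing an early change would ordinarily bother me, but collection around the clock takes care of that. My difficulty is the starting point, which is created by feeding a large amount of a replacement ingredient. If preparing a baseline makes subjects unwell, the time course that follows records their recovery, whatever treatment comes next.

This run-in has enough dextrose to give dogs diarrhea, probably through an osmotic pull of water. They could begin with high pH, low fatty acids and disturbed microbiota, and I'd report their convalescence as a rapid response to resistant starch. The true response may be slight, as going from about 0.5% to 2% in tolerated foods can leave total acids and microbiota much the same.

So the calendar waits on a tolerance pilot, particularly as other labs' results are mixed. I'll propose the corn recipe, thoroughly extruded, for the run-in, and have both foods assayed for resistant starch. Day zero will require steady intake and weight, and stools of 3.5–4 on the scale from liquid (1) to hard (5). Then I'll analyze three baseline days, each day of the first week and two days a week thereafter, using only transitions between foods that both give normal stools.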